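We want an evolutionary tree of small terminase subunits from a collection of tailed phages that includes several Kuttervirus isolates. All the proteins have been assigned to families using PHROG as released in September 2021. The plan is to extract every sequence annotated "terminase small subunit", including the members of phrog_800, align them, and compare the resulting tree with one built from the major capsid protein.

Annotations arise in two stages: someone names a family, and new proteins inherit that name by similarity. E-values test only the similarity, so one naming error recurs confidently across relatives. It follows that checking requires evidence independent of the name. Count copies of the role, read neighboring genes and search pdb70, overriding the label when structure and context agree on an alternative.

In Kuttervirus, phrog_800 duplicates the small subunit, lies among nucleotide metabolism genes and matches deoxynucleoside kinases. Exclude it as a putative kinase, and align the copy beside the large terminase.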